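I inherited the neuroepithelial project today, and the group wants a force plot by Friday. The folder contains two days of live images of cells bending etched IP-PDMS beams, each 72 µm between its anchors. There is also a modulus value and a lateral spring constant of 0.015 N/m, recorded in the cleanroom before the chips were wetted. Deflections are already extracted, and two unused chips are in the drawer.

Ordinarily I'd multiply deflection by the recorded constant, but immersion itself can cut that constant around sixfold. I'll measure lateral midspan stiffness on a spare chip in medium, check linearity, and use F = kδ. One wet value should cover both days, since heat and soaking add little. The modulus won't rescue me: wet beams can be three to eight times stiffer than untensioned models, so I won't substitute or rescale with those. If Friday comes first, I'll use 0.0025 N/m, flagged provisional because the factor may not transfer to our process.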